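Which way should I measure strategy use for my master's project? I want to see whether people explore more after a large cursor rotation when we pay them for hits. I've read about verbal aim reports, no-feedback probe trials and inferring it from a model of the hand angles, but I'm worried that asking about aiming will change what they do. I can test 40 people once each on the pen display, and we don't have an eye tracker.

I'd measure exploration from trial-to-trial changes in hand angle, and use a short no-feedback block at the end to measure strategy. Your worry is justified, because asking for aim reports can itself encourage re-aiming, which could hide an effect of payment.

Randomize 20 people to payment per hit and 20 to a comparable flat payment, with identical hit feedback. Run about 60 baseline trials and 160 trials at a 60 degree rotation, using two to four targets, endpoint feedback and a cover over the hand. Immediately afterwards, give 8 to 12 no-feedback trials, telling people to drop any strategy and move straight to the target. What remains estimates implicit adaptation, and subtracting it from late compensation estimates strategy. Practise that instruction during baseline, since adaptation decays while you explain.

Choose one primary outcome in advance, such as the mean absolute change in hand angle between visits to the same target over the first 40 rotated trials, adjusted for baseline. Planning noise may grow with the fast component of learning, so compare the groups' learning curves before calling extra variability deliberate exploration. Also examine changes after hits and misses separately, because someone who finds the solution quickly stops exploring. Reaction time is useful supporting evidence, as it tends to rise with re-aiming.

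Aim reports are better if you need to know the intended aim on every trial and can accept influencing both groups. I'd keep modelling secondary, because hand angles alone separate strategy from adaptation poorly. If you only care about strategy, delaying endpoint feedback by about two seconds suppresses much of the implicit learning, making hand angle a reasonable proxy for aim.

With 20 per group, you have 80% power only for a large effect, around 0.9 standard deviations, so stick to two groups and report confidence intervals. Pilot on a few labmates to check that hits are attainable, or the payment will have little to act on.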